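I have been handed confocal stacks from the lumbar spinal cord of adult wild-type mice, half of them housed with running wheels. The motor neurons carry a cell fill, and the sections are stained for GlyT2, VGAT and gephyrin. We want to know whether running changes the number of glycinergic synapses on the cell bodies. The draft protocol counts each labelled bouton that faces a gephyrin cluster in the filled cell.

These images arise because the two sides of a synapse hold different proteins. Transporters mark the terminal, gephyrin marks the scaffold opposite, and the microscope shows adjacent spots. Counting pairs works if the scaffold is reliably visible at the synapses I want.

That condition can fail on neocortical pyramidal somata, where roughly a fifth to a third of inhibitory synapses show no detectable gephyrin. For parvalbumin baskets there, I would confirm contacts with GABA-A receptors and score gephyrin separately. Reports from different labs are mixed, so even that needs checking in the tissue concerned.

My synapses, however, are glycinergic and lie on spinal motor neurons. Glycine receptors are held at these synapses by binding directly to gephyrin, which makes it an appropriate marker. I will follow the draft.

1. I will code the files to hide the housing group, and keep complete somata at depths with even staining.
2. I will reconstruct each soma from its fill and measure its surface area.
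3. I will find every touching bouton positive for both GlyT2 and VGAT, using the same thresholds for both groups.
4. I will accept a bouton when a gephyrin cluster lies opposite it at that soma's membrane, inspecting every plane to exclude clusters in neighbouring dendrites.
5. I will count each bouton once, even if it faces several clusters.
6. I will shift the gephyrin channel and repeat the scoring to estimate chance pairing.
7. I will report counts per soma and per unit area, then compare the groups with the mouse as the unit of replication.

A glycine receptor stain on a spare section would be an easy check of my gephyrin labelling. Nothing here calls for a different definition of a synapse.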